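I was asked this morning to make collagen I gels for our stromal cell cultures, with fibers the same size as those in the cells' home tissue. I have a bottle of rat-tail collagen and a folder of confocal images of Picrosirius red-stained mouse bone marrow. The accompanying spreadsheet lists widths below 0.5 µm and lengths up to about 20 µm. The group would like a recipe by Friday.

Does matching this tissue call for anything special? It would if I needed long bundles over a micrometer wide, like those of perimysium. Ordinary gels are too fine for that, and even setting them at 4 °C tends to fall short. I would then crowd the collagen with 8 kDa polyethylene glycol at 100% fractional volume occupancy and gel it at 37 °C.

But my target is marrow, and its short, thin fibers are what plain collagen already resembles. Crowding would move me away from them. Larger polymer enlarges fibers less, yet leaving it out gives the finest network of all.

So I will make the standard gel. I will neutralize the collagen on ice to pH 7.5, dilute it with PBS to about 1.1 mg/mL, cast it and give it an hour at 37 °C. Then I will take confocal reflectance images and run the same ridge detection on gel and marrow, remembering that the thinnest widths approach the resolution limit. If the distributions agree, that is Friday's recipe.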